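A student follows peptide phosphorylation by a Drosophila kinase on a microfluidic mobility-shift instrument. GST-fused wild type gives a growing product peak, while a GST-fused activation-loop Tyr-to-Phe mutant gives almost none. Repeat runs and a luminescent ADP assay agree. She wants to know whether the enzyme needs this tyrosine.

**1. Does the agreement establish a requirement?**

No. Every measurement used the same constructs. A mutant can be nearly inactive on GST yet active on MBP.

**2. Doesn't active wild type clear the tag?**

No. Wild type may tolerate a fusion partner that a marginal mutant cannot. How often this happens is unknown.

**3. What should she do?**

She should assay mutant, wild type and a kinase-dead control with GST, with MBP and with tags removed. The tyrosine is required in vitro only if background-corrected mutant activity, relative to matching wild type, stays near zero throughout.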